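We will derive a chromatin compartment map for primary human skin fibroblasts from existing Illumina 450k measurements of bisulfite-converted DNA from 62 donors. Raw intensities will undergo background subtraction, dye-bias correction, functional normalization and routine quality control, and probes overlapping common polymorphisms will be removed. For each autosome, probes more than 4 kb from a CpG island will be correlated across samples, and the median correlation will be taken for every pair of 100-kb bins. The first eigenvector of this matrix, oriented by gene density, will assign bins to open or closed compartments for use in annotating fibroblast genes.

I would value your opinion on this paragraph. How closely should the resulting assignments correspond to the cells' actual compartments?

I start by asking why methylation correlations should reveal folding at all. Closed compartments largely overlap late-replicating, lamina-associated domains, where methylation away from CpG islands is maintained imperfectly. Cultured fibroblasts develop pronounced partial methylation there, to a degree that varies with each culture's history. Closed regions should therefore rise and fall together across donors, and selecting probes far from islands focuses on that signal.

My first concern is whether something else could take over the first eigenvector, such as batch or cell composition. It would need to rival that domain-wide variation and have a different pattern along the chromosome. Fibroblast cultures are comparatively uniform in cell type, and bin medians suppress individual probe artefacts, so I think this is unlikely. Could normalization remove the useful variation instead? Functional normalization works from control probes and generally preserves global biological differences, so I would not expect that either.

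Then I wonder about sparse data. With 62 donors, a single weak correlation has a standard error of roughly 0.13, and many 100-kb bins contain only a few eligible probes, or none. The eigenvector pools information from hundreds or thousands of partner bins, which should stabilize the broad pattern. Errors will concentrate at boundaries, in poorly covered bins and where compartment identity is weak. Gene density is a sensible way to settle the arbitrary sign.

I think the paragraph is sound, and I would expect good but imperfect correspondence, as a rough estimate around 80% of covered bins agreeing with a fibroblast Hi-C map, with better agreement inside large, strongly scored domains. I would specify how the eigenvector is centred and thresholded, smooth lightly across neighbouring bins, and leave empty or near-zero bins unassigned. The result is suitable for annotating genes, described as an inferred consensus map for cultured fibroblasts.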